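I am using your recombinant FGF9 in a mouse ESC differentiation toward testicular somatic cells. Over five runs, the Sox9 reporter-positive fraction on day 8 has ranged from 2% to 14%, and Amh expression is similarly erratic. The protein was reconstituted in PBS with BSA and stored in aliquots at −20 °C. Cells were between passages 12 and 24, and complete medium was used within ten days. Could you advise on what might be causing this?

The first thing to change is the ten-day storage of complete medium, since FGF9 can lose activity once diluted, especially with repeated warming. Your reconstitution sounds appropriate. I would consider these causes in order:

1. The active dose may vary with medium age. Add FGF9 from a freshly thawed aliquot at each feed, and feed daily during Sertoli induction. Heparin at about 1 µg/mL supports signalling and is worth testing.

2. WNT signalling may be favouring ovarian fate, which extra FGF9 will not overcome. Check for high Foxl2. If you are adapting the fetal ovarian somatic cell protocol, add the WNT inhibitor IWR1 at 20 µM from day 4, keeping BMP4 at 20 ng/mL and FGF9 at 2 ng/mL.

3. The cultures may contain different numbers of gonadal progenitors, which FGF9 cannot compensate for. Standardise seeding density and CHIR timing, if used, and check Gata4, Wt1 and Nr5a1 before induction.

4. The ESCs may be drifting or losing the Y chromosome. See whether the poor runs were the later passages, check Y copy number, and start each run from an early bank.

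5. The aliquots may have deteriorated, particularly in a frost-free freezer. Keep single-use aliquots, preferably at −80 °C.

To separate these, split one differentiation between stored medium, freshly added existing FGF9 and a new vial, using both early and late passage cells. Rescue by fresh addition implicates medium storage, while rescue only by the new vial implicates the stock. If all conditions are poor, look at WNT inhibition and the progenitors.

Should the stock appear weak, please send us the lot number, working concentration and comparison results so that we can investigate.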